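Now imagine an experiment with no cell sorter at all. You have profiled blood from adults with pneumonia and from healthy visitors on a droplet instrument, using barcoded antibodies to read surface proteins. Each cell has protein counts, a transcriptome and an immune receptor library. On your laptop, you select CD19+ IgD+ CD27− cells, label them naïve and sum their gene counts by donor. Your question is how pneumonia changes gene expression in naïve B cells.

Before testing any genes, find out what you selected. A gate drawn on these protein counts can contain roughly a third memory cells, and that share can shift with disease. A changing mixture then looks like gene regulation. Plotting IgD and CD27 again only repeats your selection.

The first step matters most. Align each cell's receptor to germline and count its mutations. Naïve cells should be essentially unmutated and express IgM or IgD. You need both checks, because unswitched memory passes the isotype test. Don't reject a cell for one or two mutations. Assign identity using receptor, transcriptome and proteins together.

Second, call the truly naïve cells inside your gate true positives, TP, and the rest false positives, FP. For each donor, calculate purity as TP/(TP+FP) and recovery as TP divided by all naïve cells. Compare purity between patients and visitors.

Third, consider refinement only if you found contamination. Plot CD20 against CD24, then CD21 against CD24. Draw polygons around the dense population with low-to-middling CD20 and CD24 and middling CD21, since a single threshold cannot select intermediate expression. You can rank other candidates with single-marker support vector machines, favouring lineage markers over activation markers.

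Fourth, evaluate purity and recovery on held-out donors from both groups. Expect most contaminants to remain and many real naïve cells to go, along with CD21-low populations you might care about. These gates have only narrow, computational support.

Finally, compare contamination again, because tightening the gate does not break its link with disease. If it differs, include it in a sensitivity analysis or confirm your genes in individually verified naïve cells.

Will this happen in every dataset? Perhaps not. Results from different laboratories are mixed, and fluorescence-sorted naïve cells look much cleaner, for reasons still unknown. Let your own receptor data decide.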